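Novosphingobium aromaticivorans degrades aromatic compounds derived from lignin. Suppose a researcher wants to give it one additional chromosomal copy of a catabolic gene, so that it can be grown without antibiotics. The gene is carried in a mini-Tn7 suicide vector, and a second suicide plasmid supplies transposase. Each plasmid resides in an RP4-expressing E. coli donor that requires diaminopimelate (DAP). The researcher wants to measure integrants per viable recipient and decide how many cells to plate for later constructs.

The conventional mixture of two donors and a recipient is unreliable in some Alphaproteobacteria. In Novosphingobium its yield can swing by a hundredfold or more, and in wild-type Rhodobacter sphaeroides it can produce nothing. A frequency from one such mating is therefore a weak basis for planning.

The most useful change is to include a fourth strain carrying an RP4 helper plasmid, such as pEVS104. It improves recovery in both species even though the donors already encode transfer functions. The mechanism is unknown.

1. Choose a helper that requires DAP, so that it can be counterselected with the donors.
2. Wash all four cultures and adjust each to OD600 3.
3. Combine 1 mL recipient with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
4. Pellet at 4,000 × g, spot on antibiotic-free agar containing DAP, and incubate for four hours at 30°C.
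5. Resuspend in 1 mL. Spread dilutions and the concentrated remainder on selective agar without DAP. Count viable recipients on agar lacking both antibiotic and DAP.
6. Correct for dilution and volume, then divide resistant CFU by total recipient CFU. Expected colonies equal this frequency multiplied by recipients plated. A hypothetical frequency of 10⁻⁶ would thus require 10⁸ recipients for about 100 colonies.
7. Confirm the junction downstream of glmS by PCR, and measure expression of the added gene.

Because the supporting evidence is modest, run several matings, with some lacking the helper if its benefit needs checking.

In Rhodobacter, recovery also rises substantially when the recipient expresses tnsABCD beforehand from a replicating pBBR1 plasmid. That recipient is grown under plasmid selection and mated, and integrants are then grown unselected and patched for loss of the plasmid marker. This approach is not established for Novosphingobium and would need a pilot test. Neither modification is necessary where the conventional mating already supplies enough integrants.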